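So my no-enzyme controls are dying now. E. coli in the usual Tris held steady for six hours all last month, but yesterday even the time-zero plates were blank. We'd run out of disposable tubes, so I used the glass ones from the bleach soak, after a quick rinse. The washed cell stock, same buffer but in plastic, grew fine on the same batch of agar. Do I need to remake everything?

No, it's almost certainly bleach left in the glass tubes. Traces kill washed cells very quickly, and your healthy stock in plastic clears the cells, buffer and agar.

1. Discard yesterday's results and anything that touched those tubes, including enzyme dilutions.
2. Repeat in plastic. If you must use glass, wash it, rinse thoroughly with tap water and then three times with deionised water, and autoclave only after rinsing.
3. To confirm, hold cells for ten minutes in plastic and in a quickly rinsed bleach-soaked tube, then plate both. Only the glass sample should die. If both do, make fresh buffer and plating diluent.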